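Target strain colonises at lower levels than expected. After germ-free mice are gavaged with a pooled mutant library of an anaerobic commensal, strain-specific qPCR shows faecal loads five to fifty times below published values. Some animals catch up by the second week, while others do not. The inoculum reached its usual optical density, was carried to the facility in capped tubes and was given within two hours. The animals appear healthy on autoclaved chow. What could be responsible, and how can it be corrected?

The likeliest cause is that the mice received far fewer live cells than the optical density suggested. Dead cells still scatter light, and two hours in a capped tube with air can kill much of an anaerobic culture. A small, uneven dose fits the late catch-up, although survivors usually fill a germ-free gut within days, so animals that stay low suggest one of the other causes too.

- To protect viability, use a late-log culture in pre-reduced medium with about 0.05% cysteine. Fill one crimp-sealed vial per cage inside the chamber, and give 10⁸ to 10⁹ CFU in 200 µl, ideally within 30 minutes. Keep port sterilant off the gavage needles.
- The qPCR may be reading low through poor lysis, inhibition or different units from the published work. Weigh pellets, bead beat, add a recovery spike and check the standard curve. A tenfold dilution should add about 3.3 cycles, and a clearly smaller shift indicates inhibition.
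- The diet may support a lower plateau, since chows differ in fermentable fibre and autoclaving destroys some vitamins. Match the published diet, or try an irradiated equivalent.
- The library may be less fit than its parent because of marker burden or repeated passage. Return to an early aliquot and minimise outgrowth.

The quickest way to separate these needs no new mice. Take a mock inoculum on the same journey and plate it anaerobically before and after. Also plate fresh pellets from high and low animals alongside qPCR, adding aerobic plates to look for a competing contaminant. A drop in transit implicates handling, while normal faecal counts implicate the assay. If transport is fine and loads really are low, compare the parent strain on the same chow. A stable, lower plateau for both is usable.

Before trusting fitness scores from this cohort, check mutant diversity, even in animals that caught up. Regrowth from a few founders restores the load but not the lost mutants.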